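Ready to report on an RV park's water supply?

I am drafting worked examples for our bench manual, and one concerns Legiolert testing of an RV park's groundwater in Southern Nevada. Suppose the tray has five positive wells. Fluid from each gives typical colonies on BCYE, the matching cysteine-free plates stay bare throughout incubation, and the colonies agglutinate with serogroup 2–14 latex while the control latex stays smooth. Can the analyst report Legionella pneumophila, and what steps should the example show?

Yes, that is a confirmed result.

The troublesome trays in Southern Nevada groundwater are those whose well fluid grows weakly on cysteine-free BCYE and gives no latex reaction. Some of those wells contain L. pneumophila, which is why a positive that fails either check stays presumptive until its fluid has been tested by mip qPCR or MALDI-MS.

In your example the cysteine-free plates are bare and the latex reacts. Every well has passed both checks, as happens with most positive trays from that water. Whether the troublesome pattern comes from an atypical strain or from a mixed culture, its danger is the rejection of a true positive, and you are rejecting nothing.

The example should show the ordinary procedure:

1. Read the tray at the end of the specified incubation. Count wells that are brown or turbid, noting large and small wells separately.
2. Disinfect the tray backing, open the positive wells aseptically and withdraw some fluid from each.
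3. Streak each fluid onto BCYE and cysteine-free BCYE. Incubate both under your normal Legionella conditions for the full period.
4. Record typical growth on BCYE, with none on its partner plate, as cysteine dependence.
5. Test the BCYE colonies with the latex reagents and routine kit controls. Clumping with the 2–14 reagent, with smooth control latex, identifies L. pneumophila in that group. The reagent is pooled, so it does not give an individual serogroup.
6. Look up the large-well and small-well counts in the Legiolert most probable number table. All five wells count. Adjust for the volume tested and any dilution.
7. Enter the plate readings, latex readings and concentration on the worksheet.

Finish the example with the analyst reporting "L. pneumophila, serogroup 2–14, confirmed," giving the MPN per 100 mL and notifying the park through your usual procedure.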